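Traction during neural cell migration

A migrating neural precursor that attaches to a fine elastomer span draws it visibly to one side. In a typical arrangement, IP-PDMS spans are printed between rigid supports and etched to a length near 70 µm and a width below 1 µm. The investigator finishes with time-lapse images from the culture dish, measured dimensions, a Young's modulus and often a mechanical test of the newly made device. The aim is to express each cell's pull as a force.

Determine the spring constant with the span submerged. Liquid alone can reduce it to around one-sixth of its value in air, and subsequent warming or two days in medium makes little difference. A dry test therefore overstates traction. Calculation understates it, because wet spans can be three to eight times stiffer than models that omit prestress. Such models should supply neither the spring constant nor a correction to it.

Mount a substrate bearing spans near its edge at 90°, so that an AFM loads them laterally. Select a calibrated tipless cantilever whose constant, k_c, lies within threefold of the anticipated wet value. Slow curves in liquid yield S, the slope on rigid substrate divided by that at midspan. For cantilever tilt θ,

k = k_c/[(S − 1)cos²θ].

A live midspan deflection δ then corresponds to F = kδ. Verify stability in warm medium and linearity over the working range, using the measured curve wherever it bends. The sixfold ratio rests on a single design and serves only for provisional estimates.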